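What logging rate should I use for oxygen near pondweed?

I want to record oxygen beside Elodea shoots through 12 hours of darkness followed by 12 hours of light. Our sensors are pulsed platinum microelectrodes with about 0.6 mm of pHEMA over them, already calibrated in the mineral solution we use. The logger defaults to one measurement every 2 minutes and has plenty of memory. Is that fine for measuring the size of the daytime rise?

Change it to once an hour. With that coating, the act of measuring can gradually increase the current. Your default delivers 720 pulses, enough to inflate the signal by something like two thirds by the end, and you would credit the extra to photosynthesis. A pause long enough to restore local oxygen is no assurance against this.

If you want more points, ration them. Divide the percentage error you can accept by about 0.1% per pulse. Accepting 5% buys 50 readings for the entire day, or about one every half hour. The membrane takes longer than that to complete 90% of its response, so extra points would reveal little.

The 0.1% is loosely established and depends on the sensor. Check it for 24 hours in plant-free, protein-free, air-saturated buffer at constant temperature, with at least three sensors on each of the hourly and half-hourly schedules. Compare their percentage gains per pulse.

Also repeat your air calibration after the plant run. A higher value suggests pulsing drift, while a lower one suggests fouling.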